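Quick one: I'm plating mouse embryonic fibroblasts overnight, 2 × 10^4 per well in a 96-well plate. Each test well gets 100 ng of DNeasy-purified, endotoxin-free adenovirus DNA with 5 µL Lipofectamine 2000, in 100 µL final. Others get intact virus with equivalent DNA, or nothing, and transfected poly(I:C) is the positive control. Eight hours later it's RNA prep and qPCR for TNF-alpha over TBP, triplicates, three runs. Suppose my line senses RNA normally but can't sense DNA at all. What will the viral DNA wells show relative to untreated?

They'll probably show sick cells and a raised, erratic TNF-alpha/TBP ratio, even with no DNA sensing. I can't predict the size of the change, but you can't count on those wells matching untreated with that much Lipofectamine.

A well of a 96-well plate normally takes about 0.2 to 0.5 µL for 100 ng of DNA. At that dose I'd expect little TNF-alpha from the reagent, and your DNA wells should sit near baseline. Your 5 µL is ten to twenty-five times as much, and makes up 5% of the medium. With so little DNA to bind, most of the cationic lipid is free to damage plasma and endosomal membranes. Eight hours is long enough for that to activate stress kinases and NF-kappaB, which can drive TNF-alpha transcription without a DNA sensor. Many cells will probably round up or detach too, leaving less RNA and later, less reliable TBP Ct values. Resting fibroblasts make very little TNF-alpha message, so even a small induction can look like an impressive fold change.

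Your controls wouldn't reveal the cause. Neither the untreated nor the intact virus wells receive lipid, and poly(I:C) is expected to respond anyway. Three runs would just repeat the same injury, so you could end up concluding that a DNA-blind line senses viral DNA.

Check whether 5 µL was meant to be 0.5 µL, or a volume of already diluted reagent. Then titrate over about 0.2 to 0.5 µL, check viability at eight hours, and add lipid-only wells at the matching dose as your comparator. Run DNA-responsive MEFs alongside if you can, to confirm that the lower dose delivers enough DNA. Under those conditions, your line should give the same signal with viral DNA as with lipid alone, while still responding to poly(I:C).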